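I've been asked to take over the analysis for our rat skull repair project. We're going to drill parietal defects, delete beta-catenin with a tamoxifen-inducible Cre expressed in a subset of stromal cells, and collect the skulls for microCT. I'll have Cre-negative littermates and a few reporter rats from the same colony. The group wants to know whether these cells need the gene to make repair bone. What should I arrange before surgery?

My default would be one bone volume per skull, but that cannot tell me what happened where the Cre acted. With a driver that skips a major bone-forming surface, pooled microCT can miss a loss that histology finds. That happens in small mouse defects, where about 60% of new bone is dural. I don't know the distribution in rats, so I should look.

First I'll give injured reporter rats our exact tamoxifen schedule and inspect the outer surface, leading edge and dural surface. A few control defects will show me how much bone each site makes.

I'll need both surfaces intact, then decalcified central sagittal sections stained with H&E. Using the cement line, staining and collagen alignment to exclude old bone, I'll trace new bone above the outer cortex, beyond the cut edge and beneath the inner cortex.

If labeling covers the main bone-forming sites, the scans may suffice. If much bone forms where labeling is poor, or the reporters fall through, I'll compare genotypes within each site and prespecify new bone area at the targeted sites as primary.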